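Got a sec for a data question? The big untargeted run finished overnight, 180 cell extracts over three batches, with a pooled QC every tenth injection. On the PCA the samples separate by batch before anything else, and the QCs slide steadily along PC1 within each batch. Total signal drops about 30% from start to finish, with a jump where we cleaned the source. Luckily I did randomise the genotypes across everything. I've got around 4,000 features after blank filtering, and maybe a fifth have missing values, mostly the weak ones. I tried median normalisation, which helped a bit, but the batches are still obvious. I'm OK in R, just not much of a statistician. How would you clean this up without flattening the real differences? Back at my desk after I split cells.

I'd use QC-based drift correction, feature by feature within each batch, then align the batches on their QCs. This looks like ordinary drift, which median normalisation can't fix because each feature drifts differently. Since you randomised and the fit uses only QCs, there's little risk of flattening genotype effects.

Go back to the unnormalised areas and drop conditioning and failed injections. Keep features detected in about 80% of QCs and 80% of at least one genotype, setting aside any apparently on/off features for separate inspection. Treat the source cleaning as an extra batch boundary if it fell mid-batch, because a smooth curve can't follow a step.

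QCRSC in the Bioconductor package pmp does the correction and alignment from injection order, batch and QC labels. With only six or seven QCs per batch, keep the fit stiff. For segments with fewer than five, use a straight line or just scale to the QC median. Then drop features with QC RSD above about 30%, apply probabilistic quotient normalisation for differences in cell amount, and take log2.

Leave missing values as NA during correction. Afterwards, impute a copy for PCA, using half the feature minimum for weak signals. Check whether missingness follows batch, as imputation can bring the batch effect straight back. Test the unimputed data in limma with genotype and batch in the model, using Benjamini–Hochberg FDR.

To judge the result, look at internal standards, replicates or a few QCs held out of the fit, since fitted QCs always look good. Batches should overlap, and genotype fold changes should resemble those within each raw batch.

If drift persists, try SERRF, which borrows information across features but can overfit sparse QCs, or add injection order within batch to the model. Use removeBatchEffect for plots only, and inspect the raw peaks of your top hits before identifying them.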